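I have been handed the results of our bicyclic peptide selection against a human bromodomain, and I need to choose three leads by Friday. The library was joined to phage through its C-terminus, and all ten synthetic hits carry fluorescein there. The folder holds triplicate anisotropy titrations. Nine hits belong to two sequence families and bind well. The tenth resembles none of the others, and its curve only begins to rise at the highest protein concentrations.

Data like these arise because the old fusion point looks like a free place to hang a dye. But fluorescein and its linker are chemically unlike a coat protein, and multiple copies on a phage might have masked a cost of attachment. What I have is a ranking of conjugates. My loner could be a weak binder rescued by avidity, or my best lead looking a hundredfold worse than it is. The precedent is slim, so I cannot give odds.

On Friday I will report it as unresolved, since dropping it would lose a whole family. I will order all ten unlabelled and, budget permitting, with N-terminal fluorescein. A gap between label positions well beyond replicate scatter would point to interference.

The unlabelled affinities will decide the leads. I will get them by surface plasmon resonance, because the loner might bind another site and fail to displace either family's tracer in competition. If it is still weak without a dye, I can let it go.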